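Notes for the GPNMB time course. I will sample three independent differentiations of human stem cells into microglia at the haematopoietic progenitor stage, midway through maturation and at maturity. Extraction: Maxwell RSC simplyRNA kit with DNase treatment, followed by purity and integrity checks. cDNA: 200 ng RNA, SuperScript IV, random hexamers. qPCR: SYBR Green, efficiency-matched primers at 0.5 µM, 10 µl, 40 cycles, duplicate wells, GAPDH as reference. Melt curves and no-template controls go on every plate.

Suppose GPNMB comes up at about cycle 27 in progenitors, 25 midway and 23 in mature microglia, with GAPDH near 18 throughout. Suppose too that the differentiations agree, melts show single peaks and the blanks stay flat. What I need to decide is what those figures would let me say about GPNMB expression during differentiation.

Subtracting GAPDH gives ΔCt values of 9, 7 and 5. With matched efficiencies near 100%, each two-cycle step represents about a fourfold increase.

GAPDH could change as the cells mature, but it stays near cycle 18 from equal RNA inputs, so it is steady relative to total RNA. Explaining away the trend would require a roughly sixteenfold error in input or reverse transcription, masked by an opposite change in GAPDH, which is implausible. Genomic DNA or primer dimers are also unlikely to matter, given DNase treatment, single melt peaks, flat blanks and signals at cycles 23 to 27.

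The figures would support saying that GPNMB mRNA, normalised to GAPDH, is already detectable in progenitors and rises about fourfold by mid-maturation and about sixteenfold in mature microglia, consistently across three independent differentiations. This describes average transcript abundance in the cultures; protein levels and the fraction of cells expressing GPNMB would be separate measurements.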